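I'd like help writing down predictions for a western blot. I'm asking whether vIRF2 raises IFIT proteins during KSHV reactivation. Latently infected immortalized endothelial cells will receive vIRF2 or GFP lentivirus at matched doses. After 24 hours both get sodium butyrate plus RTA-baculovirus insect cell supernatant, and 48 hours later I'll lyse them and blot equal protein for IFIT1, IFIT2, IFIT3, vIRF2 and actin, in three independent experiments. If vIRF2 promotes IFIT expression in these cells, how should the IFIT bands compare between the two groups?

I'll start with what differs between the lanes. Both groups carry latent KSHV, receive lentivirus and get the same reactivation cocktail, so the comparison measures the effect of added vIRF2 against that shared background.

My first concern is that the cocktail isn't immunologically neutral. Baculovirus can trigger interferon responses in mammalian cells, and butyrate alters transcription, including that of interferon-stimulated genes. Could that produce an increase I would wrongly credit to vIRF2? It would have to act unequally on the two groups, and with the same supernatant and matched lentiviral doses I see little reason for that unless vIRF2 itself changes the response. The effect might depend on the cocktail, which would limit claims about untreated cells, but the question here is about reactivation.

I also wonder whether the control could be too high to reveal a difference, either through that innate stimulation or because reactivating cells make their own vIRF2. IFIT production would have to be close to its maximum in the GFP cells. That seems unlikely, since IFIT proteins have a wide induction range, butyrate tends to dampen interferon-driven transcription, and KSHV has several interferon antagonists. Endogenous vIRF2 could narrow the gap, but the transduced cells get a head start and should have more of it, which the vIRF2 blot will show.

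My prediction, if vIRF2 promotes IFIT expression, is that the IFIT1, IFIT2 and IFIT3 bands will be stronger in the vIRF2 lanes than in the GFP lanes across the three experiments, with comparable actin and a stronger vIRF2 band. The GFP lanes may well show some IFIT signal, and the three proteins need not rise equally. I would read that result as vIRF2 raising IFIT protein levels under these reactivation conditions.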